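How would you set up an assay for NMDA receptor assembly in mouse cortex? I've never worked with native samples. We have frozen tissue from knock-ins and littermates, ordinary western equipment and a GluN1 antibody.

I'd use blue native PAGE on cortical membranes and blot for GluN1. It separates assembled receptors from smaller intermediates and works in an ordinary tank with a compatible, SDS-free 3 to 12% native gel. Frozen tissue is fine, but practise on spare wild type first, keep everything cold, and never boil the native samples.

- Homogenise about 50 mg in 1 mL of 0.32 M sucrose, 10 mM HEPES, pH 7.4, with protease inhibitors. Spin at 1,000 g for 10 minutes, then spin the supernatant at 16,000 g for 20 minutes.
- Extract the pellet for an hour at about 2 mg/mL protein. Compare 1% dodecyl maltoside with 1% deoxycholate in 50 mM Tris, at pH 7.5 and 8.8 respectively. The former is gentler, but the latter recovers synaptic receptors much better.
- Clear at 20,000 g for 30 minutes, or 100,000 g if available. Add glycerol to 5% and Coomassie G-250 to 0.25%.
- Load 10 to 20 µg beside native markers. Run at 150 V in Bis-Tris/Tricine buffer, dropping the cathode dye from 0.02% to 0.002% a third of the way down.
- Wet transfer overnight to PVDF, fix in 8% acetic acid, destain with methanol and probe normally.

Expect receptors around 800 kDa, well above their sequence mass, and possibly scaffold-bound complexes near 1.5 MDa. Include an SDS-denatured aliquot to locate the monomer. If only that lane lights up, your antibody may need a denatured epitope, so soak the next gel in 1% SDS before transfer.

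Start with four to six mice per genotype and compare the band patterns. Intensities won't reliably give the assembled fraction, since antibody binding can differ between assembly states. Also run input, extract and pellet on an ordinary western, because reduced expression or extraction can masquerade as failed assembly.

If the knock-in shows only smaller species, the antibody could be missing its full-size receptor. Probe a duplicate blot for another GluN1 epitope, or the tag if there is one. Both probes can fail, so check NMDA currents in fresh slices before concluding that assembly is impaired.

If the gels stay smeary, or you need to identify the partners, immunoprecipitate GluN1 and buy GluN2A and GluN2B antibodies for blotting. That shows association, although it doesn't establish a tetramer.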